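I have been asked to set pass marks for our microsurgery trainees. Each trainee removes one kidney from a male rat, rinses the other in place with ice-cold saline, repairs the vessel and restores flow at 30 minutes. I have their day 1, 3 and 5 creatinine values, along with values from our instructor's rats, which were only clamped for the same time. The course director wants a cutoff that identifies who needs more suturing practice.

That cutoff could fail competent surgeons. Brief warm clamping is mild, while cold saline can itself cause deeper, longer-lasting injury. Changing to 15 °C is unlikely to help, because cooling's benefit depends on the fluid. I will move the course to a preservation solution such as HTK at 4 °C and derive pass marks from the instructor performing that same operation. Since findings vary between labs, I will first have her run saline, HTK and clamp-only rats with matched ischemia, comparing creatinine through day 5 before I blame anyone's stitches.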